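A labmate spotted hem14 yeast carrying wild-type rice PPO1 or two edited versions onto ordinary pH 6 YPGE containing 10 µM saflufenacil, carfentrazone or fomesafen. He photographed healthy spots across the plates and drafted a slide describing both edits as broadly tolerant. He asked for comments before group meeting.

The claim is unsupported unless wild type is suppressed. He should titrate wild type at pH 3 and pH 6 for each herbicide, expecting to need hundreds of times the enzyme IC50. Provisional starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, since acidity affects them oppositely. He should then retest the edits where wild type barely grows, with matching pH and DMSO controls. Fomesafen, although potent, may fail at both pH values, leaving that question to enzyme or plant assays.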